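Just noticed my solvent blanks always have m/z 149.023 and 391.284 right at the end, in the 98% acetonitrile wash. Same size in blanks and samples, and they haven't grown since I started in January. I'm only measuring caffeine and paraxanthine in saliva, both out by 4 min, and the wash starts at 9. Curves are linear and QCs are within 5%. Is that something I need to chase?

No, you don't need to chase it. Those masses are the familiar signature of phthalate plasticizer: 391.284 fits protonated bis(2-ethylhexyl) phthalate or an isomer, and 149.023 is the common phthalate fragment. Traces from solvents and plastics collect on the column and come off in strong organic, so your wash is doing its job.

They elute at least five minutes after caffeine and paraxanthine, so they won't suppress either one, and the stable background, linear curves and good QCs all say the assay is fine.

Keep the wash and carry on. If you have a divert valve, you can send that part to waste to keep the source cleaner. I'd only look again if the peaks grow markedly or your QCs start to drift.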